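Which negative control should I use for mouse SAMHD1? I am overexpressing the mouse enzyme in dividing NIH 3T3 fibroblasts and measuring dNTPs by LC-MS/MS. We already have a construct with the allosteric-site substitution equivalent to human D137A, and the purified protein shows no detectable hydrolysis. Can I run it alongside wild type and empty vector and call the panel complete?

People usually assume that a mutant that is inactive when purified will match empty vector, but regulatory mutants keep their catalytic site and can still deplete dNTPs when overexpressed. Human D137A tends to fall between empty vector and wild type, so allow for partial activity from yours. For your null, make the mouse equivalent of the catalytic mutant D207N. The evidence comes from human cells and results vary among labs, so check in your fibroblasts. Run all four constructs, match SAMHD1 expression by immunoblot, and confirm that the catalytic mutant stays near empty vector.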